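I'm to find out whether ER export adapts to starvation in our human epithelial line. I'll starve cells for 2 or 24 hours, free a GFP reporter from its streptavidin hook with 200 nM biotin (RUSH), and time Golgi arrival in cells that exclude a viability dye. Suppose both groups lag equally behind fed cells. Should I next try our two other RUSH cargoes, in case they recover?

Most people would worry that I'm timing dying cells, but the dye should screen those out.

What bothers me more is that my follow-up changes the specimen and keeps the method. If a step within a method is at fault, every repeat inherits the fault, and consistency passes for proof. In conventional optical scans of the eye, collagen can alter the light's polarization so that intact tissue looks like a gap. The gap appears in slice after slice, because all are detected alike.

My cargoes would be those slices. Each clock includes biotin uptake and unhooking, so if starvation slows either, all three will run late, and I could wrongly conclude that export never recovers.

More RUSH cargoes therefore can't establish a general defect. After a day's starvation, a differently released cargo and an endogenous one can both look normal while a RUSH reporter still lags, although nobody knows whether release or cargo sorting is responsible.

So I'll add a cargo fused to self-aggregating FKBP, dispersed with 50 µM of the ligand SLF in each group's own medium. I'll also follow endogenous SNAP-tagged ERGIC-53, which needs no trigger, using its initial accumulation in new puncta as a proxy for export. I'll keep both starvation times, and call export generally slow only where all three assays agree.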